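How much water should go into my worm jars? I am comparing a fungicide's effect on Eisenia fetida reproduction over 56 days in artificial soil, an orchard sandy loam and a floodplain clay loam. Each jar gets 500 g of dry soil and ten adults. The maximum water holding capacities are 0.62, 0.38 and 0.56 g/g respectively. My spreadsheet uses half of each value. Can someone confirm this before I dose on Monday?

Best answer: Recalculate for equal suction. The 40–60% rule works in artificial soil, but a fine soil can sit near −1,600 hPa even at the top of that range, dry enough to threaten cocoon production. You want the matric potential your artificial soil has at 55%, roughly −40 hPa (pF 1.6). Field soils tend to need 65–80%.

Ideally, measure a retention curve for each soil and read off its water content at that potential. If Monday is fixed, start the sandy loam at 70% and the clay loam at 75%. That means 171 g of total water for artificial soil, 133 g for sandy loam and 210 g for clay loam. Pack spare jars now, wait two days, and adjust using a tensiometer, since these starting figures rest on few soils.

Count existing moisture and dosing solution toward those totals. Mix the fungicide into barely moist soil and top up jar by jar, because stirring wet soil compacts it. Hold water content within 10% of target, report the percentages used, and check that control juvenile counts are comparable.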